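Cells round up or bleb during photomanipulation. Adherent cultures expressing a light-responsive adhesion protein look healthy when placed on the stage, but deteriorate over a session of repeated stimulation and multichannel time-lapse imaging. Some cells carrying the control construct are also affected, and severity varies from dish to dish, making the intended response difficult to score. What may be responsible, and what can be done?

Phototoxicity is likeliest, since controls suffer too. Reduce power, stimulate smaller regions, drop unnecessary channels and try frames every 30 to 60 seconds. Minimize violet and blue exposure, and use fresh, low-riboflavin imaging medium.

Next, suspect temperature, pH or evaporation, especially given the variation between dishes. Maintain 37°C, humidity and 5% CO2, or use HEPES-buffered medium. High expression can also sensitize cells, so compare modest expressers at matched density.

To separate these, run control cells with no light, imaging only, stimulation only and both. Damage confined to exposed fields implicates light, while deterioration in unlit dishes implicates the environment.

Measure power at the objective and choose a dose that controls tolerate for the whole session. If none activates the protein, stimulate once per dish and fix at intervals.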